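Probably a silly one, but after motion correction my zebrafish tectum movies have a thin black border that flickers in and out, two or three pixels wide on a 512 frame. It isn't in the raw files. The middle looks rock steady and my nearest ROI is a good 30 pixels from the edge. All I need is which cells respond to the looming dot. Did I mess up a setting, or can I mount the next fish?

Go ahead and mount the next fish, because that border is normal. Motion correction shifts each frame to hold the brain still and fills the uncovered edge with black. The shift varies between frames, hence the flicker. Two or three pixels is very little movement, and your ROIs are well clear of it.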